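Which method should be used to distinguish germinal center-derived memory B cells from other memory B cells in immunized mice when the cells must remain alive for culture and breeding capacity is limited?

Use S1pr2-CreERT2 fate mapping with a bright reporter such as Ai14 tdTomato, plus a class-switched gate. It permanently marks germinal center (GC) cells and their descendants, which you can sort alive, but can also mark activated cells that become mostly unswitched memory outside GCs. It needs only one cross, since a Cre carrier mated to a purchased homozygous reporter gives about half usable pups.

1. Immunize, then gavage 2 to 5 mg tamoxifen every two or three days from about day 6 through the GC period you care about. Even late doses can label activated cells. Include oil-only and unimmunized controls.
2. Check labeling in GC cells a few days after the last dose. Unlabeled memory includes any GC descendants you missed, so it only approximates GC-independent memory when labeling is high and sustained.
3. At four to six weeks, enrich B cells by negative selection and gate live CD19+ CD38+ GL7-negative cells. Collect tdTomato-positive cells lacking IgM and IgD as predominantly GC-derived. This can lose half or more of GC-derived memory, so limit conclusions to the switched subset. Antigen probes help find unlabeled memory, but can enrich GC-independent cells in the labeled pool. Keep probes dilute and use Fab fragments for isotype staining, since receptor crosslinking can affect the culture.
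4. Sort cold through a 100 µm nozzle into medium with 20% serum. Expect hundreds to a few thousand specific cells per mouse. Small numbers grow best on feeders expressing CD40L and BAFF, with IL-21 added.

The extent of GC-independent labeling is unsettled, so check V gene mutations in switched and unswitched labeled cells. If you need unswitched GC memory too, seek donors carrying S1pr2-CreERT2, ZsGreen (tdTomato overlaps mCherry), Vav-tTA and tetO-H2B-mCherry. Start doxycycline three days before tamoxifen so that division dilutes mCherry, then sort labeled mCherry-low memory as predominantly GC-derived.

If you can obtain only a few reporter mice, make bone marrow chimeras. One donor can reconstitute about ten purchased, irradiated recipients at 2 to 5 million cells each, although you must wait eight weeks before immunizing.

If you cannot breed or obtain reporters at all, sort wild-type memory cells by CD73, CD80 and PD-L2. Triple-positive cells are enriched for GC origin and triple-negative cells for GC-independent origin, but they overlap, so sequence V genes from an aliquot to compare mutation loads and describe the fractions as enriched.

Avoid relying on isotype alone, AID-Cre or Cgamma1-Cre to assign origin, because switching and both drivers are also active outside GCs.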